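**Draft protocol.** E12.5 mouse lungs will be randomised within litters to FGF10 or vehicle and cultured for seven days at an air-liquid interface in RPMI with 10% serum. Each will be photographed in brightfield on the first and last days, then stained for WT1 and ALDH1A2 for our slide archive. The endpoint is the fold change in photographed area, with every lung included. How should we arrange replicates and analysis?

**Comments.** Unequal starting sizes might seem a problem, but you randomise and measure each lung against its own baseline.

The staining does carry embryonic markers into cultured tissue, where expression may stop tracking cell identity. WT1 and ALDH1A2 are unreliable after such a week, and can make normal explants seem to lack mesothelium. To distort a result, though, the stain has to feed into a measurement or an exclusion. Your areas come from earlier photographs and every lung counts, so the slides can't change the answer. Proceed with a standard growth analysis.

1. Set the sample size from the variation in area among pilot controls.
2. Use several litters, counting each embryo once.
3. Trace coded photographs at a fixed magnification.
4. Compare log fold changes, with litter as a block.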